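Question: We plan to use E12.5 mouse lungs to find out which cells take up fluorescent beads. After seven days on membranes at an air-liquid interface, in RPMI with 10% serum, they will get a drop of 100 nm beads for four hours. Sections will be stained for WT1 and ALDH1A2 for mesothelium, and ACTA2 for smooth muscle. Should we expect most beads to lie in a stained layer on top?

Best answer: You would be naming cells in cultured tissue by labels that earned their meaning in the animal. A marker reports what a cell is expressing, and in new surroundings that can change even though the cell type persists. Any assignment based on the label then inherits the error.

Here, a surface cell full of beads but lacking both markers would be classed as something other than mesothelium. You could underestimate mesothelial uptake, or decide that the beads had stripped the layer away. Misplaced staining could also credit uptake to the wrong cells.

So don't expect a dependable outline, even on the air-facing side. In these week-long cultures, WT1 and ALDH1A2 both fail to reproduce their embryonic patterns, including in controls, so pairing them is no protection. The evidence is limited and qualitative, and the cause is unknown. ACTA2 should look much as it does in vivo.

Stain bead-free day-seven explants alongside uncultured E14.5 lung in one run. A correct outline in the embryonic lung alone points to a culture effect. Unless independent control explants validate the markers, report beads by depth from the surface, and record the mesothelium as not assessable. To attribute uptake to it, first validate an independent lineage label.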